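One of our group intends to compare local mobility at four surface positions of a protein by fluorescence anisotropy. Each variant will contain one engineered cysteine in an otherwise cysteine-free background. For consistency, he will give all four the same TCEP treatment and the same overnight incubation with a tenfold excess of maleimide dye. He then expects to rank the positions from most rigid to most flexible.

Each anisotropy value is an average over all the emitting dyes, wherever they are attached. An overnight reaction puts some on amino groups, and identical handling does not ensure equally available cysteines. Disulfide dimerization varies with position, and at least one such dimer, cytochrome b5 T70C, persists after TCEP. His ranking could therefore reflect labeling differences.

He should give each variant 10 mM DTT for 30 minutes, desalt well to remove this maleimide scavenger, and label immediately with fivefold dye for two hours, all at room temperature. In T70C this confines the dye to cysteine, probably because the thiol is free and the reaction short.

Every variant then needs its own nonreducing gel, comparing untreated with reduced, desalted protein to confirm monomer. The cysteine-free parent should take up almost no dye. Any weakly labeled variant goes back for a check of reduction and DTT removal. He should map tryptic peptides by tandem mass spectrometry, including lysine and amino-terminal adducts in the search, and rank only the variants labeled exclusively at their cysteine.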